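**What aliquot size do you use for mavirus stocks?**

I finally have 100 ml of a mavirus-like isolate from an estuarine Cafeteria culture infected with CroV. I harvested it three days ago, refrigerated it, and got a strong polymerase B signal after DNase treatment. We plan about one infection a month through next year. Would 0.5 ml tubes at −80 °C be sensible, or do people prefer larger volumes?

I wouldn't trust either size, because these particles reportedly stop being infectious once frozen. The supporting evidence is slim, and you can check by trying to propagate a thawed tube, but the safer stock is frozen carrier cells. Start within two weeks of harvest.

1. Remove CroV with two rounds of 0.22 µm filtration.
2. Add a range of doses, without CroV, to Cafeteria that has no inducible virophages. Your estuarine culture could give you varying mixtures.
3. Let the virophage integrate for a week, moving 1 ml into 20 ml of medium on alternate days.
4. Run your qPCR on washed cells, and pick a culture averaging 0.1–0.3 copies per host genome.
5. Fill several plates at 0.3 cells per 200 µl well. Screen a week later, then cryopreserve carriers and untreated host.

For inoculum, regrow a carrier, add CroV at MOI 0.01–0.1, and double-filter when 90% have died. Boost the yield with one round in untreated host, using CroV at MOI 0.1 and virophage at no more than 0.01. Try all this on one vial before relying on the rest.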